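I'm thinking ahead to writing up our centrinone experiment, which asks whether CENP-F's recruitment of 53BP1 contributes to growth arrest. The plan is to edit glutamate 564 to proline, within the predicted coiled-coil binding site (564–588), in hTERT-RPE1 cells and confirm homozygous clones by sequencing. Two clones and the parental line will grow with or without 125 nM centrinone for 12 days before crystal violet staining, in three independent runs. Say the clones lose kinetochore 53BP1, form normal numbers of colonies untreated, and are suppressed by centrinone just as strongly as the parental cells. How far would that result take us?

Let's sketch the chain we're testing. Centrinone inhibits PLK4, centrosomes are lost over successive divisions, mitosis lengthens, and 53BP1 with USP28 triggers p53-dependent arrest. If CENP-F must recruit 53BP1 for that to happen, our mutants should escape and form colonies.

Could centrinone suppress growth so severely that we would miss an escape? Cells without centrosomes do divide less efficiently, but RPE1 cells lacking 53BP1, USP28 or p53 keep proliferating at about this dose. Twelve days should therefore reveal a disabled pathway, and a 53BP1 knockout alongside would illustrate that window. We could more easily miss a delay of a division or so, which limits claims about timing but leaves the test of requirement intact.

Could the proline damage CENP-F more broadly and suppress growth by another route? It can disrupt a coiled coil, but normal untreated colony formation argues against a serious defect. We would need a centrinone-specific sickness that happened to cancel the rescue back to parental levels in both clones, which is unlikely. Meanwhile, the loss of kinetochore staining shows that the edit did its intended job.

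We could therefore write that CENP-F-dependent accumulation of 53BP1 at kinetochores is dispensable for centrinone-induced growth suppression in hTERT-RPE1 cells, measured at 125 nM over 12 days. That is an informative negative result, consistent with 53BP1 signalling arrest from elsewhere in the cell. It leaves 53BP1's own requirement unchallenged, and leaves open whether recruitment fine-tunes the speed or threshold of the response.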